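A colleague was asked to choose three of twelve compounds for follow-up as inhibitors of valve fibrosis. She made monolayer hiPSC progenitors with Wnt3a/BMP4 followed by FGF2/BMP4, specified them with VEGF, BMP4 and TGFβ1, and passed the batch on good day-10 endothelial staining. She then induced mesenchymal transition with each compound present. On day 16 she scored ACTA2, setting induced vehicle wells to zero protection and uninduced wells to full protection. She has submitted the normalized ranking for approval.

The shortlist should wait until we have seen the uninduced wells themselves. Protection is calculated as (induced − treated)/(induced − uninduced), which assumes that those wells remained endothelial. Cells made with her cocktail can pass at day 10 and lose their identity within six days, probably because BMP4 and TGFβ1 have already encouraged the transition. The denominator then shrinks, scores become noisy, and a compound that prevents initiation may arrive too late to work.

She should compare uninduced day-16 cells with day-10 cells for PECAM1, nuclear NFATC1 and shape, and look for increases in COL1A1, POSTN, CDH2 and TWIST1. Without evidence of stability, the batch needs rederiving.

For the repeat, she should specify day-4 progenitors in E6 with 100 ng/mL VEGF, omitting BMP4, TGFβ1 and FGF2. Controls stay on that dose through day 16. Induced wells switch on day 10 to 100 ng/mL FGF2 and 50 ng/mL TGFβ1 without VEGF. Findings elsewhere are mixed, so the new controls must pass the same endpoint comparison before she picks compounds.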